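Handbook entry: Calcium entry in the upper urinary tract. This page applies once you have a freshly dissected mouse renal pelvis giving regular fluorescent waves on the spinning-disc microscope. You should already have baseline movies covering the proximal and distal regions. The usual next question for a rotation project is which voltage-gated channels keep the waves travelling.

1. Assign separate tissues to isradipine and nicardipine, because at 1 µM the former can extinguish visible waves while the latter preserves their rate and reach.
2. Include TTA-A2 to test T-type involvement, and time-matched vehicle to reveal rundown.
3. Increase concentrations tenfold from 1 nM to 10 µM, since one dose hides differences in potency.
4. Infer L-type dependence when both dihydropyridines suppress waves below 1 µM. If they disagree, name the effective drug and leave the channel open, because Cav1.3 may resist block and isradipine may act through T-type channels. Both explanations await genetic testing.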